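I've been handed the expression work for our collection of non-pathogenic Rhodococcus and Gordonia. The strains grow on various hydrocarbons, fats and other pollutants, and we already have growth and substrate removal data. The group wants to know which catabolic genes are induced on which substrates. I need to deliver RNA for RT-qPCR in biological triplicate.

My first instinct is to smash anything with a mycolic acid coat. But millimetre-sized steel beads recover RNA erratically, and most of what they recover is damaged. Extra force or guanidinium won't fix that, and freeze-thawing won't release it. I can't say how fine glass or zirconia would do.

The choice that matters most is a very high lysozyme dose followed by a silica column, which should work nearly every time. I mustn't economize on enzyme or substitute TRIzol, since either could cost me the preparation.

At the bench, I'll do the following.

1. I'll collect around 10 mg of wet biomass and drain it completely.
2. Where fats have produced dense aggregates, I'll rinse with 500 µL of 0.1% Tween 80 followed by 500 µL of 0.5% NaCl. Soft alkane clumps can skip this.
3. I'll digest in 100 µL of **40 mg/mL lysozyme at 37 °C for one hour**, adding no detergent.
4. I'll add the column kit's lysis buffer and carry its protocol through.
5. I'll remove DNA with DNase and check for leftovers using controls without reverse transcriptase.

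I'm hoping for a few hundred ng/µL in 50 µL, A260/280 over 1.8 and A260/230 of 2.0 or more. Gels should show a 23S:16S ratio close to 1.4–1.5. I'll treat smears or ratios at or below 1 as likely degradation.

How many flasks do I need? The supporting evidence is narrow, and hydrophobicity won't tell me which strains will be awkward, so I'll estimate the success rate p in a pilot spanning every substrate class. With independent failures, four cultures give at least three good preparations with probability p⁴ + 4p³(1 − p). That is about 95% at p = 0.9. Near 0.8, I'll grow five.

My remaining worry is expression changing during digestion. For modest or transient responses, I'll first run a comparison with cells stabilized at harvest.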